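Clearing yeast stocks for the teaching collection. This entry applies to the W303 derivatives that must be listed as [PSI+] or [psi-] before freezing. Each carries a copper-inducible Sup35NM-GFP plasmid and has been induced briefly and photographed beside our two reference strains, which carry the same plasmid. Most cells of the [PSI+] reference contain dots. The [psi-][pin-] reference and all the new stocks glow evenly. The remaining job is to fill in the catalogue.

1. Check the tag. An even glow misleads with Sup35NM-mCherry, probably because cleavage releases soluble fluorescent fragments that hide aggregates. These stocks carry the GFP fusion, which shows existing aggregates well, so that concern does not apply.
2. Check the references, because a negative counts only if the construct can reveal a positive. Here the [PSI+] reference has dots under the same conditions, and the stocks match the negative reference.
3. Catalogue the stocks as [psi-] and freeze them as usual. There is no reason to change the reporter or repeat the imaging.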